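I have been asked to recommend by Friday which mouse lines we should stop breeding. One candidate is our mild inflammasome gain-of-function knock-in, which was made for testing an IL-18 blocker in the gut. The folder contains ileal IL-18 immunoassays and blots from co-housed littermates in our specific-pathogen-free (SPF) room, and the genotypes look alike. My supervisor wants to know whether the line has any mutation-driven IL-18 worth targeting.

Normal gut bacteria induce enough IL-18 to conceal a mildly overactive inflammasome, even between littermates, so I cannot retire this line on these data. Without microbes, the wild-type signal should almost vanish, whereas the mutant's may remain.

I will check serum IL-18 now and propose germ-free rederivation. We need both genotypes, germ-free and SPF, assayed together and blotted for cleaved IL-18. I will then test whether the genotype gap widens germ-free. That outcome is not guaranteed and would not establish disease, but my recommendation is to keep the line until we know.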